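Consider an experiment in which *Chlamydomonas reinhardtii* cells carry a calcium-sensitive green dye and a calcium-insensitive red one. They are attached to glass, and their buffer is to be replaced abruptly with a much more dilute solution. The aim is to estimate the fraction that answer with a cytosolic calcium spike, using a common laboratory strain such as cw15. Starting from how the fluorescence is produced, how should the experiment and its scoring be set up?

The telling detail is the pairing of wall-deficient cw15 with a downward osmotic step. Apart from false positives,

observed fraction = probability of spiking × probability of detecting a spike.

For cw15 and CC3395 in near-pure water, no spikes are observed, even though cw15 responds to salt more readily than walled CC1021. For walled cells, the fraction is about a half or higher. Strain therefore comes first.

Spiking also requires a large stimulus, as mild dilution fails even with a wall. Hence buffer is replaced by deionized water with 50 µM CaCl₂, flowing at 3 ml/min.

Detection follows from the optics. Oregon Green BAPTA fluorescence G depends on calcium and dye amount, while Texas Red fluorescence T tracks dye amount. The ratio R = G/T thus isolates calcium. Sample the cell body every 200-300 ms, smooth R and compare it with its baseline R₀. Spikes average about 0.06 in (R − R₀)/R₀, so a cutoff of 0.03, exceeded in successive frames, catches them provided signal-to-noise reaches 10.

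Apply that rule to CC1021 or CC125.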